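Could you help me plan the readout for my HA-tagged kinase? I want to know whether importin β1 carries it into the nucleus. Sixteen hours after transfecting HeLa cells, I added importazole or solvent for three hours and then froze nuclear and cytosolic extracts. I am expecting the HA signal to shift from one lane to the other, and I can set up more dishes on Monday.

A quick reading could mistake a fainter cytosolic band for drug failure, or nuclear fading for proof. Importazole can deplete transiently expressed proteins overall, even while blocking import.

On Monday, include a non-nuclear HA protein with the same promoter, treated identically, to gauge that depletion. Conclude dependence only if, across three repeats, your kinase's proportional nuclear loss exceeds both proteins' cytosolic losses while the control's nuclear background holds steady.

Depletion isn't universal, and the control may not mirror your kinase, so compare treated and solvent whole lysates for each.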